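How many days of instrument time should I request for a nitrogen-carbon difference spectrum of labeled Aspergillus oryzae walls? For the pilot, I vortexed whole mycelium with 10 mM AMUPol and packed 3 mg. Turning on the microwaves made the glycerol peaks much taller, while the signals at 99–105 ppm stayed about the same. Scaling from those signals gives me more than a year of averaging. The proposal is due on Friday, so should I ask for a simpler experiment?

Hold off on the estimate, because your pilot has essentially no wall enhancement. The glycerol response shows that the radical and microwaves work, but vortexing probably left the radical outside the wall, and longer mixing is unlikely to help.

Grind about 5 mg of moist mycelium in 50 µL of fresh radical solution for 10–15 minutes, repack, and remeasure the on/off ratio at 99–105 ppm. Divide your time estimate by the square of the sensitivity improvement. A gain near 30 would turn a year into roughly ten hours. Your species may respond differently, so request time from your own measurement.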